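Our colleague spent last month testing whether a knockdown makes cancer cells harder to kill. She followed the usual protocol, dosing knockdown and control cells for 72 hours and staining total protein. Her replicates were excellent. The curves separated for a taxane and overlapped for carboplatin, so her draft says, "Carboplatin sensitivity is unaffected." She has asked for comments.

The sentence goes beyond her data. Considerable carboplatin resistance can be invisible at 72 hours, perhaps because fatally damaged cells linger and stain. Excellent replicates would share that bias, and the taxane says nothing about carboplatin's pace. How often this happens is uncertain, so she should check directly.

She should run 120-hour plates alongside fresh 72-hour plates, with lower doses added and room for untreated cells to grow, then compare the knockdown-to-control IC50 ratios. Meanwhile, her draft should read, "We detected no difference at 72 hours and did not examine longer treatment."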